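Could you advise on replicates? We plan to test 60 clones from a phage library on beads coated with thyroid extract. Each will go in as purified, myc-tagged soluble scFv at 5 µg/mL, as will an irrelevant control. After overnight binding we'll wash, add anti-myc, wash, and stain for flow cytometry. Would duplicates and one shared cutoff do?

A shared cutoff assumes comparable background across samples. When the input varies widely, the richest samples can leave more material stuck nonspecifically and pass on quantity alone. Untitred phage supernatants have this problem, and there it helps to add anti-pVIII before washing, probably because free phage absorb spare antibody.

Your clones came from a phage library, but your wells will hold purified protein at one concentration. There are no phage to stick, and differences in culture yield never reach the beads.

So keep the wash before anti-myc, and run duplicates with the irrelevant scFv on every plate. Divide each clone's mean by that control, and apply your single cutoff.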